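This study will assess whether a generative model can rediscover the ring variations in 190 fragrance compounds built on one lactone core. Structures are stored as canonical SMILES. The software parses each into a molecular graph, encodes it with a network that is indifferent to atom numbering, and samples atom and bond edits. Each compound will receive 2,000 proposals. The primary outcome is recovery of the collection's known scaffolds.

The network receives a graph, so the order of atoms in the stored text cannot steer it. Placing the core at the front matters for left-to-right string models trained on randomised, aligned pairs, which appear to copy their opening tokens. This model has no opening tokens, and we will submit the canonical records unchanged. For each input, we will report the share of known Bemis–Murcko scaffolds regenerated, removing its own from numerator and denominator. Mean recall will be the primary result, with pooled recovery and lactone retention reported alongside it.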